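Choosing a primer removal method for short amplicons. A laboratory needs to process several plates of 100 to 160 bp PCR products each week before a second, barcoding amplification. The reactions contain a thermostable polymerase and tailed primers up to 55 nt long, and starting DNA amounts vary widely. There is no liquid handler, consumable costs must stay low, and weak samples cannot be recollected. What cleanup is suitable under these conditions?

Use exonuclease I. It digests single-stranded primers, including 55 nt tailed ones, and leaves the double-stranded product intact. It needs only one addition with a multichannel pipette, costs little and has no binding or elution step in which to lose weak samples. Phosphatase is unnecessary because the next PCR needs dNTPs anyway.

Transfer 5 µL of each reaction to a new plate and freeze the remainder as a backup. Add about 5 U of Exo I in 2 µL of 1x reaction buffer from a master mix, incubate at 37 °C for 30 minutes, and inactivate at 80 °C for 20 minutes. Use 1 to 2 µL in a 25 µL barcoding reaction, typically for 8 to 10 cycles. Inactivation matters because surviving enzyme will digest the barcoding primers. The polymerase remains active during cleanup, so set up cold and proceed promptly or freeze the plate.

The main limitation is that Exo I leaves primer dimers, which carry both tails and barcode efficiently, especially in weak samples. Limit them with a hot-start polymerase and first-round primers at 0.1 to 0.2 µM. Before committing whole plates, take strong, weak and no-template samples through both rounds and examine them on 3% agarose. If primers persist, increase the enzyme or incubation time, and check for protective 3′ phosphorothioate bonds.

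Magnetic beads are better when buffer exchange is needed or the primers resist digestion. Start at about 1.8x and test recovery with a ladder, since lower ratios increasingly lose 100 bp products. Homemade bead mix keeps costs down, but manual washing is laborious, and beads separate these amplicons poorly from long dimers. Simple dilution of 1:20 to 1:100 is cheapest, although it suits only consistently strong samples. Columns are too expensive and slow at this scale.

After barcoding, pool samples by approximate yield so that weak ones are represented, then bead-purify each pool once. If dimers remain, gel-purify the pool.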